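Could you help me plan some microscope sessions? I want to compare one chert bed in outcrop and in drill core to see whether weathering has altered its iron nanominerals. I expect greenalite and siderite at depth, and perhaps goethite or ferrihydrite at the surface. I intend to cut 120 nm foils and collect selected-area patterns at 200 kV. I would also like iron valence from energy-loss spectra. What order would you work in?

Measure valence first, or reserve fresh grains for it, because even a steady diffraction pattern cannot rule out a valence change. Collect any quartz data early too.

For identification, avoid indexing straight away, since quartz and double-diffraction spots could pass for a weathering product. There is a chert in which quartz reportedly ceases to interfere at 200 kV while greenalite and siderite keep diffracting. Your oxyhydroxides may behave differently, so test each mineral from both sample sets.

1. Find an expendable grain showing quartz spots and known mineral spacings at low dose.
2. Take timed patterns without changing tilt or flux. If quartz lingers, repeat at gradually higher flux.
3. Track only the mineral's own reflections. Reject the exposure if they fade despite slight retilting, spacings shift or appear, or quartz never clears.

Confirm greenalite by its 7.2 Å and roughly 23 Å repeats, plus X-ray spectra from grains spanning foils of about 70 nm.

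Base your comparison on patterns taken after the quartz fades for minerals that pass, and on low-dose nanobeam patterns from foil-spanning grains for the rest.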